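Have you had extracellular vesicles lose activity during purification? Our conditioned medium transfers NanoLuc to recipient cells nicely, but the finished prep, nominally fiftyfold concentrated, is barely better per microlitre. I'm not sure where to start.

Losses like this are common, and my best bet is poor recovery. Vesicles stick to filters and concentrators, pellet incompletely, or form clumps that a final filtration removes. Next likeliest is that free NanoLuc contributed much of the medium's apparent transfer, and purification rightly removed it. The third possibility is that the vesicles survive but deliver poorly after pelleting or freezing.

Start with one prep, saving every fraction, including the discards. Measure NanoLuc after proteinase K with and without 0.1% Triton, and multiply by volume. Signal protected only without detergent is your vesicle cargo. Also put dilution series of the starting medium and final prep on cells, since saturated uptake could hide a perfectly good concentration.

If protected cargo disappears at one step, change that step: filter before concentrating, use low-binding tubes, or spin longer if it remains in the supernatant. If little was protected initially and vesicle-depleted medium transfers just as well, work on cargo loading. If cargo is recovered but delivery per unit falls, test fresh material and avoid pelleting.

My fallback would be gentle concentration on a 100 kDa regenerated cellulose membrane followed by size exclusion, storing aliquots in PBS with 0.1% albumin to limit sticking.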